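Molecules that travel together on a gel tend to be counted as one, usually the one expected.

An antibody against glutamate chains detects both tubulin and an unidentified protein running between the two tubulin bands. Mutants of the modifying enzyme TTLL11 that barely act on tubulin still modify this neighbour, and so look active.

Similarly, a large circular bacterial plasmid, once cut open, can run level with a linear plasmid of similar size. Two plasmids are recorded as one until sequencing or specific probes distinguish them.

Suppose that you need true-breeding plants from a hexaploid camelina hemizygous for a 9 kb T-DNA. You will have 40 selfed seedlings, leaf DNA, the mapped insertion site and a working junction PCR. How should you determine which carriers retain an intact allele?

A PCR across the site would again identify something by size among its relatives.

| Case | Expected | Also at that position |
|---|---|---|
| Blot | Tubulin | Neighbouring protein |
| Plasmids | Linear form | Opened circle |
| Camelina | Intact allele | Another subgenome's copy (homeolog) |

Homozygotes may therefore look hemizygous. Even primers that read cleanly on wild type can amplify a homeolog once both targets are interrupted. Longer runs help the blot, but won't separate equal-length amplicons.

Put the flanking primers' 3' ends on subgenome-specific bases, keeping further differences inside the amplicon. Sequence that product from each two-band plant, and treat those giving homeolog sequence as probable homozygotes. If a dozen or more carriers all give target sequence, with no homozygotes, suspect the insertion itself and prefer another line.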